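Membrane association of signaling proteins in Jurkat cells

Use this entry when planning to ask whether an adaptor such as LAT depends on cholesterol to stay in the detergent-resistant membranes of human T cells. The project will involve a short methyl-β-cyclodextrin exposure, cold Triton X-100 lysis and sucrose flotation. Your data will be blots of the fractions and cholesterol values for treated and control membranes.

1. Run gradients even when cholesterol looks unchanged. In mouse N2a cells, mild treatment can displace proteins at steady bulk cholesterol, with reduced phosphatidylcholine and sphingolipid shares. Laboratories report differing outcomes, so check for this in Jurkat cells.
2. Start with 5 mM cyclodextrin, serum-free, for 30 minutes at 37°C. Include matched vehicle and three independent repeats to account for handling and variation.
3. Follow treatment with 30 minutes in either 1 mM water-soluble cholesterol or plain medium, to separate rescue from spontaneous return. Rescue alone does not identify what was removed.
4. Quantify all three lipids per milligram of protein in every arm, adding thin-layer chromatography with standards to the cholesterol assay. This reveals bulk losses, though not which loss moves LAT.
5. Blot buoyant and total LAT and flotillin, since protein loss can resemble displacement.
6. Match the claim to the evidence. Cholesterol loss is a supported cause if it is the only fall and add-back, unlike plain medium, restores both cholesterol and flotation. Describe any other shift as cyclodextrin-sensitive.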